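The process that prepares a sample can add molecular forms of its own, and they arrive with nothing to mark them as artefacts.

Amplify two splice variants in one PCR, and the heating and cooling lets long strands pair with short ones. The resulting hybrids can form extra gel bands, easily announced as undiscovered transcripts.

Ask a kinase to phosphorylate a peptide tethered to a protein, and it probably phosphorylates the tether as well. A blurry crystallographic map may then show bound tether where everyone expects peptide. These cases share a pattern, though their chemistry is unrelated.

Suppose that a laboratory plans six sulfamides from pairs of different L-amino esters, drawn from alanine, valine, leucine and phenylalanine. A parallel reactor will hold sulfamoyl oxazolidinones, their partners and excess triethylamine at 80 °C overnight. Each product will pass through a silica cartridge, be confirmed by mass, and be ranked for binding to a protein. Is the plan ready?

It trusts an energetic step to do exactly one thing, and such steps can turn one intended species into several. The hot base resembles the overactive kinase, with each α-carbon a possible second target, while the mass check, like the blurry map, cannot tell the outcomes apart. A good binder diluted with stereoisomers could rank too low.

Run a pilot first. With aspartate and glutamate, this established route can deliver mixed diastereomers, probably because base reversibly removes the α-hydrogens. Evidence is sparse, and these four esters are merely plausible victims. Plan for doubled NMR signals, and measure their ratio before calling them a trace impurity. The preferable route makes each sulfamoyl chloride by heating with 3.3 equivalents of sulfuryl chloride and no base. Triethylamine enters only at the coupling, on ice, followed by 30 minutes at room temperature. Trial that on a small scale, and check each product's diastereomer ratio before ranking it.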